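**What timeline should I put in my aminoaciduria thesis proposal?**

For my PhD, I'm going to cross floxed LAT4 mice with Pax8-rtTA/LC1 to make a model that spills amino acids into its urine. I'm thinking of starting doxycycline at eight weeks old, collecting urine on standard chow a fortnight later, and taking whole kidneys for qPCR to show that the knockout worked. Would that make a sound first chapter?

**Best answer**

Move the urine collection to week five and add a booster. At a fortnight your qPCR will look convincing, but something like two thirds of the LAT4 protein will still be in the cortex. You could end up describing a weak phenotype in mice that still have most of the transporter there.

Here is what I would propose.

1. Put knockouts and control littermates on 2 mg/mL doxycycline in 2% sucrose water for ten days. Make up fresh bottles every two to three days.
2. Bring the doxycycline back for days 28–30, and count the five weeks from the very first dose. Expect roughly 90% of cortical protein to be gone by then.
3. Breed a few extra mice of each genotype to sample on that date. Cut the cortex away from the medulla, which loses the protein sooner and would flatter a whole-kidney result.
4. Run qPCR and a membrane-fraction immunoblot on the same cortex samples. Normalize the bands to β-actin, divide knockout by control, and subtract from one to get the loss. Co-staining sections for LAT4 and B0AT1 will show what is left in proximal tubules.
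5. Go ahead if message and protein are each down around 90%. If just the message is down, look again after two to three weeks. If both are high, test recombination and repeat the induction.

Even well-depleted adults on ordinary food may show little except about threefold higher urinary methionine. Add isocaloric 18% and 40% casein diets, allowing at least a week to adapt. High protein gives a broader defect, up to roughly twentyfold over diet-matched controls, although that figure applies to mice induced at four weeks old and may not be due to diet alone. Induce all your groups at the same age, and order the full urinary panel, since amino acids that LAT4 doesn't carry go up too.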